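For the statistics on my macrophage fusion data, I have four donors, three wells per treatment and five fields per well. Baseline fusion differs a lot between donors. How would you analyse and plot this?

Treat the donor as your unit of replication, so n is four, and compare treatments within each donor. Fields and wells improve precision but aren't independent biological replicates.

- For each well, sum the nuclei in multinucleated cells across the five fields and divide by total nuclei. Average the three wells to get one value per donor per treatment.
- If treatment seems to act as a fold change, log-transform those values. Use a logit instead if fusion runs to high percentages.
- Use a paired t-test for two conditions. For more, use repeated-measures ANOVA with Dunnett's comparisons against control.
- Plot the unnormalised donor means, with one colour per donor, lines joining each donor's conditions, and wells as faint points behind. Add a second panel showing each donor's fold change with the geometric mean and 95% confidence interval.

Avoid setting every control to 100% and running an ordinary unpaired test, since the control then has no variance. Skip the Wilcoxon test too, because with four pairs its two-sided p value can't fall below 0.125.

If wells are missing, a mixed model on well values, with random effects for donor and donor by treatment, is the better choice. Either way, lead with the effect size and its consistency across donors, as four gives limited power.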